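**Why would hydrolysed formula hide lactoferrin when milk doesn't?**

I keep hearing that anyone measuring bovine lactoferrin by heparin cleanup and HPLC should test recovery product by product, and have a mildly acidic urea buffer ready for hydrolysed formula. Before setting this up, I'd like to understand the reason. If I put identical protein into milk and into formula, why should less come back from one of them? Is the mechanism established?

**Best answer:** The mechanism is unsettled. Food components may trap lactoferrin or hinder its binding to heparin, with the additives loosening those associations. Or one extraction may just be incomplete, in which case a second plain round would do.

As for what happens, a single pass in pH 8 phosphate recovers lactoferrin well from milk and yogurt, yet misses roughly half of what is added to some partially hydrolysed formulas. External standards never go through the preparation, so that loss passes straight into your answer. Findings on hydrolysed formula vary among laboratories, which is why you test your own.

The same routine works under either explanation. Take three portions as they are and three spiked near the expected content, and extract each twice in warm 200 mM phosphate at pH 8. Subtract the unspiked mean from the spiked mean and divide by the amount added. If you get 90–110%, stay with plain phosphate. If you get less, you can largely prevent the loss by extracting in pH 6.0 phosphate (200 mM) containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20.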